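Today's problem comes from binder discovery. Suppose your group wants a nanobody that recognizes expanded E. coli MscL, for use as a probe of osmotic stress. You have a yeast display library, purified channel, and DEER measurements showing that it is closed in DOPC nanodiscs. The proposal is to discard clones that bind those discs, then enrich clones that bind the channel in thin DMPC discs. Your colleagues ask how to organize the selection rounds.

Begin with the bait, because you can only select against a shape that is present. MscL is closed in DMPC discs too, so this scheme would subtract closed channels from closed channels. The thickness of a free bilayer does not reliably predict conformation within a scaffold.

Make the positive bait with DSPC. Despite its long chains, it favors a flatter, wider channel, perhaps because the discs end up short of lipid and under tension. Mix channel, MSP1D1 and lipid near 1:1:80, allow 40 minutes at room temperature, and extract detergent overnight at 4 °C. Yes, that is far below its melting point of 55 °C.

Next, verify the bait, since we know this behavior from just one protein and its cause is unsettled. DEER distances should reproducibly depart from the closed prediction more than in DOPC, and deuterium uptake should rise near the pore entrance.

Only then should you deplete on closed-channel discs and empty DSPC discs, and enrich on loaded DSPC discs. Call your hits candidate binders of an expanded state, because this bait is not fully open.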